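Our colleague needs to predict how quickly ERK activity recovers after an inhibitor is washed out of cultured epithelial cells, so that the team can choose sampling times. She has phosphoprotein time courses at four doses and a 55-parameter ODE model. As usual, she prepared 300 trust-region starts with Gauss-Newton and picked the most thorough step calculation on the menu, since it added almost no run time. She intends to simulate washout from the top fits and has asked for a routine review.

I would change the step calculation before launching. The forecast needs a collection of well-fitting parameter sets, and having too few can make recovery look misleadingly certain.

Her chosen option solves the whole trust-region subproblem exactly. With approximate curvature, that generally produces fewer successful runs per gradient evaluation than a gradient–Newton subspace step. It seems to track the approximation's defects too closely, leaving runs making middling progress at a fixed radius.

She should select the two-dimensional option. This builds an orthonormal basis Q from the scaled gradient ĝ and Newton vector −H⁺ĝ, where H is the scaled Hessian. It minimizes ĝᵀQq + ½qᵀQᵀHQq within the radius and maps Qq back to the parameters.

Because labs do not all see this benefit, she should first send identical starts through both options. Runs within two negative log-likelihood units of the combined best count as successes. She should examine their number and their yield per gradient, and note how often actual-to-predicted decrease falls between 0.25 and 0.75. She can then use the better option and simulate washout from every successful fit.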